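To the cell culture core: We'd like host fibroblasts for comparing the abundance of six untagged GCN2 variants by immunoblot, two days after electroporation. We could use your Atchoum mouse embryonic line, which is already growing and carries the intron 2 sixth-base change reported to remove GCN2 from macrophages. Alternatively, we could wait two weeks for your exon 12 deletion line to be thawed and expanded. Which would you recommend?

Thanks for the details. Your measurement credits all the signal to what you add, so the host must contribute none. A small disabling change often falls short of that, because it makes a molecular interaction less efficient without forbidding it. A plant receptor mutated to accept a new chemical, for example, still responds a little to its former hormone, probably because some binding survives.

In Atchoum, the weakened interaction is between a donor site and the splicing machinery, and the coding exons are all intact. Any host protein would run with your untagged variants and inflate their apparent levels. A variant that barely accumulates could seem reasonably stable.

Please wait for the deletion line. The macrophage result doesn't carry over to Atchoum fibroblasts, which show GCN2 whether or not they receive UV, while exon 12 deletion fibroblasts show neither total nor phosphorylated protein. Before electroporating, run untransfected wild-type, Atchoum and deletion lysates together, using your own antibody and your longest planned exposure. Once the deletion lane proves clear at 190 kDa, put all six variants into that line.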